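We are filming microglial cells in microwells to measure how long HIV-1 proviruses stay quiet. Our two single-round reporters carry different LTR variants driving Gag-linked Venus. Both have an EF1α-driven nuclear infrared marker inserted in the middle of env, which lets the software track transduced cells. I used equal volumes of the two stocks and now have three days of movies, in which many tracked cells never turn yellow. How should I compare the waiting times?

Those waits may be created by your tracking cassette. It interrupts the tat/rev intron and can starve cells of both proteins, keeping Venus dark under a microscope just as in a cytometer.

Relocate it after the second coding exons in both reporters, sacrificing Nef and keeping env inactive. Experience differs among laboratories, so compare tat/rev RNA, normalized to gag, with each parent.

Then film several doses and compare waiting times at equal percentages of infrared-positive cells. Heavier infection reduces silence, so equal stock volumes could make a titer difference resemble an LTR effect.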